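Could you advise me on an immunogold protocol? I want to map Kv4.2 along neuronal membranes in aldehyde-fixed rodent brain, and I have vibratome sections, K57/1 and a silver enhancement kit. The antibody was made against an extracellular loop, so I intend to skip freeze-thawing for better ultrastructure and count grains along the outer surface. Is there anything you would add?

Keep the freeze-thaw step, and plan for grains along the inner surface. Despite its immunogen, K57/1 labels the cytoplasmic side in tissue like yours. Your protocol could restrict antibody access and then exclude most of whatever signal remained.

Start with a small batch, cryoprotected in sucrose and freeze-thawed. A suitable fixative is 4% formaldehyde with 0.05% glutaraldehyde and picric acid. Record grains on either side of sharply cross-sectioned membranes, and compare their side and distribution with those from an antibody to the intracellular C-terminus.

Next, confirm by another method. Look for peroxidase product within dendrites, or inspect both faces of SDS-digested replicas, expecting gold on the protoplasmic face. Such agreement cannot be put down to grain size or oblique cuts.

Include identically treated knockout sections, ideally with a marker for your cells. When the inner labeling is absent there and agrees with the second antibody, write your counting criteria around it.

Support for this unexplained behavior is qualitative and confined to K57/1, so repeat these checks whenever you change antibody or preparation.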